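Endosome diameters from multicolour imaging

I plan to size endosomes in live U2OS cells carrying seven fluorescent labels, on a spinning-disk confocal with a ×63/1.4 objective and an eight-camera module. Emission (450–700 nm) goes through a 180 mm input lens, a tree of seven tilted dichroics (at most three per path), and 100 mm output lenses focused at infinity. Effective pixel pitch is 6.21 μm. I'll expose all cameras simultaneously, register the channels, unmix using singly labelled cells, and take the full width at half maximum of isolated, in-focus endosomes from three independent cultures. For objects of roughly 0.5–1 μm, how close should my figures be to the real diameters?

A microscope blurs each object by its point spread function, here roughly 0.2–0.3 μm wide, depending on wavelength. Your pixels correspond to about 99 nm, giving five to ten across an endosome. Tilted dichroics could add astigmatism in a converging beam, but yours sit in collimated light, where flat plates add very little, and the relay lenses work at undemanding apertures.

Your widths should therefore fall within roughly 0.1–0.2 μm of the real diameters. Filled endosomes will read slightly small, because a sphere dims towards its edge, while membrane labels will read slightly large across the outer half-maximum points. Compare sizes using the same marker.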